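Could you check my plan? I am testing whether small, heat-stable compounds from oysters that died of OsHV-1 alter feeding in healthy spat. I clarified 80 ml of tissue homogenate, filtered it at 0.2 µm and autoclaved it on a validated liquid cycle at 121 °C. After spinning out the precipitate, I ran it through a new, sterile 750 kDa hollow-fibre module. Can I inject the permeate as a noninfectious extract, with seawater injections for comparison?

Yes, go ahead. The cutoff becomes a concern when the feed contains live OsHV-1. A 750 kDa membrane can pass roughly a twentieth of the virus, which may kill injected spat about as well as the full inoculum. In that case you would start at 500 kDa and test the permeate for infectivity.

Your material was autoclaved before it reached the module, so there was no infectious virus left to pass. Keep your membrane, handle the extract aseptically, match the salinity and volume of the seawater injections, and compare feeding as planned.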